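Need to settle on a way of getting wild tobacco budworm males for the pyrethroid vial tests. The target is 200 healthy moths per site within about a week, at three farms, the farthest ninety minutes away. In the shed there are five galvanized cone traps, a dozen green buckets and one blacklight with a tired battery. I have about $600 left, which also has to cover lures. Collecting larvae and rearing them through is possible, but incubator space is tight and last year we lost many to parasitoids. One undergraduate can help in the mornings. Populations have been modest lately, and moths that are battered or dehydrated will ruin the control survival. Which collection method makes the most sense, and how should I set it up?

Use the five cone traps with fresh tobacco budworm lures, and run all five at one farm at a time. You then need about six usable moths per trap per night, versus about 17 if you split them among the farms. Buckets catch budworms poorly and scuff them, the blacklight brings a damaging mixed catch, and rearing costs space and weeks.

Set traps at least 50 m apart along the edges of flowering host crops, with the opening about 1 m high and the lure just below its center. Buy about 20 lures, freeze the spares and change them every two weeks. Put the remaining money toward fuel, cages and a cooler.

Have your student empty the tops daily at sunrise, before heat dries the moths out. Transfer them to screen cages, about 25 to 30 each, with wicks of 10% sugar water, and transport them at roughly 15 to 20°C, away from direct contact with ice packs. Test each day's undamaged moths that day, with untreated controls, and repeat batches with control mortality much above 10%. Aim to catch 250 per farm to allow for culls.

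Start at the nearest farm and judge the rate after three nights. If it's short, move traps toward the best producer or wait for the next flight. You could also wrap two cones and their tops in white cheesecloth, leaving the openings clear. Brighter traps seem easier for corn earworm males to find, but budworms may differ, so rotate wrapped and bare traps nightly and compare catch and survival before wrapping the rest. If all farms must be sampled in the same week, borrow more cones and arrange for someone at the far farm to empty them.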